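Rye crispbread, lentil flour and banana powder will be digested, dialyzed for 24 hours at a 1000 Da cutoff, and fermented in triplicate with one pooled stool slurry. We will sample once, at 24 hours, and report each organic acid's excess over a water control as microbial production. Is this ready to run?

Donor variation won't confound the comparison, since every vessel gets the same slurry. My concern is that a whole final amount is credited to one source. Anything else that contributes, and is missing from the blank, inflates the estimate. Calipers on a mouse's cheek likewise take in muscle, and can report a sizeable tumor where there is almost none.

Here the extra contribution is acid arriving with the food, which could make a poor substrate look productive. Digests can retain acids despite extensive dialysis, so an excess over water doesn't establish production. Formate can even start high and fall. Amend the plan before running it.

1. Sample every vessel immediately after inoculation, including a water control taken through digestion and dialysis.
2. Centrifuge promptly and freeze the supernatants.
3. Subtract each vessel's own starting concentration from its final one, acid by acid.
4. Subtract the control's change, and report the result as net production alongside the starting values.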